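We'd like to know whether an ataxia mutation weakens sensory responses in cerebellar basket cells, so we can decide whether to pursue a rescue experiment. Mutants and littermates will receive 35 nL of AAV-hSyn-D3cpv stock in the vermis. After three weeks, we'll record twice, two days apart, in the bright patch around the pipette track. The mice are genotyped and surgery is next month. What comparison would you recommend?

That bright patch contains interneurons expressing D3cpv directly from the synapsin promoter. They are ready by days 3–4 but can degenerate from about day 6, or day 12 with mannitol. At three weeks, you might be comparing tolerance of toxicity.

Give both genotypes intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before virus. A day-10 deadline minus your two-day gap means starting by day 8. Habituate before surgery and compare responses on days 5 and 7. Because these timings are provisional, pilot each genotype, and finish two to three days before any axonal beading.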